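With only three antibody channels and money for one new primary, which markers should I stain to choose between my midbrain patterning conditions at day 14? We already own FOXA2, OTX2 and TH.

Buy EN1, and stain it with FOXA2 and OTX2. FOXA2 reports ventral identity, OTX2 excludes hindbrain, and EN1 separates midbrain from the neighbouring diencephalon, which also expresses your other two markers. EN1 expression in progenitors has also been linked to better dopamine neuron yield after grafting. Leave TH out, since day 14 is too early for it to rank conditions usefully.

LMX1A is the obvious alternative, but subthalamic progenitors also express FOXA2, OTX2 and LMX1A, so that panel can look excellent in cultures that are too rostral. I would choose it only if you already measure EN1 by qPCR, although more transcript need not mean more positive cells.

Before ordering, check that the EN1 antibody's host species or mouse isotype differs from your other two, and look for published staining of human midbrain progenitors. Fix in 4% paraformaldehyde for 15 minutes, block in 5% donkey serum with 0.1 to 0.3% Triton, and incubate overnight at 4°C. EN1 is often the weakest signal, so try three dilutions and give it your cleanest channel. A well patterned without CHIR makes a useful biological negative.

Score triple-positive cells as a percentage of all DAPI nuclei, using identical settings across about five random fields in each of two or three wells. Choose the highest fraction with healthy cell numbers, taking more than about 60% as encouraging. FOXA2 and OTX2 without EN1 suggests you need more CHIR or later FGF8. If you stop purmorphamine after about a week, also test continuing it through patterning, which may raise EN1 even when FOXA2 is already widespread. Loss of OTX2 suggests too much CHIR, and low FOXA2 calls for more SHH agonist. If DAPI takes one of your three channels, stain sister wells for EN1/OTX2 and EN1/FOXA2.

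This panel also counts some ventral midbrain cells just lateral to the dopaminergic domain. Keep spare wells of your best two conditions until day 30 to 35, and let TH/FOXA2 double staining settle the choice at no extra antibody cost.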